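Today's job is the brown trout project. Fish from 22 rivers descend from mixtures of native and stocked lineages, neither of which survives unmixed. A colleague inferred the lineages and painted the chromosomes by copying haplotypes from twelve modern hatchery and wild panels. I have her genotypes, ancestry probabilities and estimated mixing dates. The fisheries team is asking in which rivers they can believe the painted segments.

What would make a river easy to paint? Divergence helps when all else is equal, but these rivers differ in dates, proportions and donor quality. Fst between lineages could easily show no relationship with expected accuracy. If all twelve panels sit equally far from both lineages, the model has little to work with.

So I want Rst, which captures that contrast. I'll pool segments by likeliest lineage, skipping rivers where one pool is nearly empty. For each panel I'll get A and B, its Weir–Cockerham Fst to the two lineages, using each site's own counts and summing numerators and denominators before dividing. Rst is the average of (A − B)² / (0.5 × [A + B]) across the twelve.

With no pass mark available, I can only order the rivers. The bottom few may be confidently wrong, so I'll look for a single panel closest to both lineages and get their dates estimated another way.

I mustn't oversell this. Rst is only a somewhat better indicator, and its support comes from humans. Simulating trout mixtures with the parent populations excluded from the donors will show whether it carries over.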